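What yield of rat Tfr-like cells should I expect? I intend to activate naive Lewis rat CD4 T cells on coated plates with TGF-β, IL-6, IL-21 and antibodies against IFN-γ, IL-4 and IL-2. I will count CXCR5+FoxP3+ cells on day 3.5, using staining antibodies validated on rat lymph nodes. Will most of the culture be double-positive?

Best answer: The usual worry with rats is whether the stains cross-react, but your lymph node validation covers that.

I would look at how the recipe was assembled. You want a cell that holds two programmes at once, and have pooled the ingredients for each. When a mixed state rests on a balance of signals, pushing hard towards one side tends to produce cells with only that side's character.

Your IL-6, IL-21 and anti-IL-2 all push towards the follicular side. In naive mouse cells, the cytokine pair leaves almost no FoxP3 by day 3.5, and IL-2 blockade also reduces it. Tregs isolated from immunised mice keep FoxP3 under the pair with TGF-β, but you are starting with naive cells. I would therefore suspect a low yield, with most CXCR5+ cells lacking FoxP3, which you might misread as rat cells being unsuitable. This is an extrapolation, and I cannot give you a rat percentage.

In mice those three additions are unnecessary. TGF-β supplied at activation, with IFN-γ and IL-4 blocked and the cells' own IL-2 undisturbed, gives roughly 40% or more double-positives in one 3.5-day culture. Make that your baseline, titrating from 5 ng/mL TGF-β and 10 µg/mL of each rat-reactive blocking antibody. Beside it, run wells with IL-6 plus IL-21, wells with anti-IL-2, and your full mixture. Stain FoxP3 intracellularly on day 3.5. If rats behave like mice, the baseline should give the most double-positives, and you should use it.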